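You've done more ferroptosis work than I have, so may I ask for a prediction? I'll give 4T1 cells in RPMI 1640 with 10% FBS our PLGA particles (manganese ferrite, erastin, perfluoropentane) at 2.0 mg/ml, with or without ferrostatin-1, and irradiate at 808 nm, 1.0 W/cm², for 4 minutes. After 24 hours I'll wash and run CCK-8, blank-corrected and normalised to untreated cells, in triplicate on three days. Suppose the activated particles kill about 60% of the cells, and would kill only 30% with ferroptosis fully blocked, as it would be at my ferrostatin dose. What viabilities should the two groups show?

You should see about 40% viability without ferrostatin-1 and about 70% with it.

CCK-8 roughly tracks the number of living cells, so killing 60% leaves 40% of the untreated signal, and killing 30% leaves 70%. Washing and blank correction should take care of most absorbance from the particles.

Could the laser itself add deaths, given that your reference cells aren't irradiated? Cells and medium absorb very little at 808 nm. You're delivering 240 J/cm², and water absorbs roughly 2% per centimetre, so I'd estimate only a degree or two of warming without particles, which is harmless over four minutes. Any substantial heating comes from the ferrite, and that is already part of the killing you've supposed. Both groups also get the same exposure, so I wouldn't adjust either number.

That leaves a rescue of about 30 percentage points, or half the total killing, which triplicates on three days should readily resolve.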